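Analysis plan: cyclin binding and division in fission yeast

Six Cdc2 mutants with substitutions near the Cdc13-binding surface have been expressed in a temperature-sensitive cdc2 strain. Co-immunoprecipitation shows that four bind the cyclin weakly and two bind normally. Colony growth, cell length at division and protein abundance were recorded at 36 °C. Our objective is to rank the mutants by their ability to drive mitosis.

The customary analysis treats the heated host as a null, but a kinase that has lost activity may still capture cyclin. Weak binders would then rank too low, even at normal abundance, while the wild-type control would compete successfully and reveal nothing amiss. Cell length offers no independent confirmation, since it comes from the same background.

Our ranking will instead rest on cells lacking resident Cdc2. We will introduce the identical constructs into a deletion strain maintained by a counterselectable cdc2 plasmid, then select for loss of that plasmid. A blot distinguishing the two products will confirm removal. Growth and length will be measured again, including at 36 °C to keep temperature effects separate from host effects.

The two normal binders should hold their scores. If the weak binders alone improve, we will add back the conditional allele to test for competition. Any remaining impairment will count against the mutant. Strong complementers will undergo the same procedure, because resident protein can cover up defects when a protein forms dimers or larger assemblies with itself.

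Results from other systems disagree, so the direction and size of any bias will be checked for each mutant. Until then, low scores will be reported as poor complementation of this strain, with competition a possible explanation.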